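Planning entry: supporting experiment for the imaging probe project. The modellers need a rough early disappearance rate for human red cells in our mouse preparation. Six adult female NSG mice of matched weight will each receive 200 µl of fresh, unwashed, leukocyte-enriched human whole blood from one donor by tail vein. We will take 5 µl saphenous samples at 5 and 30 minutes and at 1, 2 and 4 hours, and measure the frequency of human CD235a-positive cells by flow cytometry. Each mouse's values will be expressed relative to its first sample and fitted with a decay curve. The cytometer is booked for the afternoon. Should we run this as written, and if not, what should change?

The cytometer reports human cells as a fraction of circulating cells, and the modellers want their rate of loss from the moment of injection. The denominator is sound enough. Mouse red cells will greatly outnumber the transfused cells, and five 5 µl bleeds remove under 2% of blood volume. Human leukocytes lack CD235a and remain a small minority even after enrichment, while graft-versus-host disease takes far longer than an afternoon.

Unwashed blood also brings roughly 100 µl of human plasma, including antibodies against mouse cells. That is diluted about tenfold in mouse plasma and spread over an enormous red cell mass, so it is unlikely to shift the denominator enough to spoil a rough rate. All of this has assumed that the numerator can only fall, with every available human cell circulating at five minutes and each departure permanent. Need that be so? A blood sample cannot distinguish a destroyed cell from one lodged briefly in lung or liver. If many are lodged when the reference is taken and are later released, normalised survival will exceed 100%.

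Reasoning gives little warning that the choice of blood product decides this. That part had to be found by trial: in NSG mice, unwashed, leukocyte-enriched blood tends to produce a red cell rise lasting two to four hours, washing weakens it, and leukoreduced packed cells generally decline instead. The evidence is thin and the cause is inferred. Even so, the rise would occupy the whole sampling window, and the modellers' question concerns red cells, which can be given alone.

Replace the whole blood with leukoreduced packed red cells at a matched dose, to reduce the risk of rebound. Take the reference at a fixed two to three minutes so that less early loss is hidden, and check that later values stay below it before fitting.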